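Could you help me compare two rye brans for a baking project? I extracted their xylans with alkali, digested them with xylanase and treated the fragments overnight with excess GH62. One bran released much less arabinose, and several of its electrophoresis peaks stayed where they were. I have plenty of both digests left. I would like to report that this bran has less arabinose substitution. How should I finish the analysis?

That bran may simply have its arabinose more tightly clustered. GH62 can leave an arabinose attached when the adjacent xylose bears arabinose or glucuronic acid, even overnight and in excess. GH51 can still remove it.

Split each original xylanase digest into untreated, GH62 and GH51 aliquots. Give both enzymes a standard with an isolated arabinose to prove that they work. Measure free arabinose and compare each peak with the untreated trace.

A peak moved by both enzymes suggests isolated arabinose. One moved only by GH51 suggests crowded arabinose that your comparison missed. One moved by neither may lack arabinose or have it capped. Try a GH3 xylosidase known to remove xylose caps, although crowding might block that too.

Match fully debranched products to linear standards, and establish positions by tandem mass spectrometry or NMR before claiming clustering.

This pattern rests on few enzymes, and laboratories report mixed results, so first try your pair on known isolated and adjacent substitutions.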